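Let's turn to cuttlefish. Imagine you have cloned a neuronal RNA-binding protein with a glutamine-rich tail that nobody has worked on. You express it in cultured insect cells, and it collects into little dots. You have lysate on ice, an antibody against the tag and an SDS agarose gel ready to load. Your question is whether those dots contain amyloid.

Split that lysate in SDS sample buffer. Boil half for about seven minutes, leave half on the bench, and run them side by side. A polymer smear in either lane is evidence of amyloid. Why not insist that boiling reduce it to monomer? Because some amyloids partly survive boiling, and some only get into the gel once boiled. You would reject the toughest ones. We don't know how common they are, so check that a heat-sensitive control collapses, and back up your call with thioflavin T staining in cells.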